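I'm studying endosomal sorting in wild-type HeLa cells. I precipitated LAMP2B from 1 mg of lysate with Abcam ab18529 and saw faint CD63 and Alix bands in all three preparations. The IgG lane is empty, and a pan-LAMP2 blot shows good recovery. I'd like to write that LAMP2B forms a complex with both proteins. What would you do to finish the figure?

First find out whether your eluates contain LAMP2A. Although sold for LAMP2B, ab18529 can precipitate substantial LAMP2A, which associates with CD63 and Alix and could supply both faint bands. That error would repeat in every preparation, leave IgG clean and be invisible on a pan-LAMP2 blot.

1. Lyse in 0.5% NP-40 and divide equally among ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG. Wash in 0.15% NP-40.
2. Probe every eluate with both isoform antibodies and for CD63 and Alix. LAMP2A in the ab18529 lane means the capture is mixed.
3. If it is mixed, knock out LAMP2A alone by targeting exon 9A. Confirm that LAMP2B, CD63 and Alix remain in the input, then repeat the pulldown. This is the deciding experiment.
4. Assign a partner to LAMP2B only if it persists without LAMP2A and disappears in cells without LAMP2B.

The evidence for cross-reaction is qualitative and limited to one human cell line, so step 2 matters for your lot. If it finds LAMP2A, write for now that the proteins "co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A."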